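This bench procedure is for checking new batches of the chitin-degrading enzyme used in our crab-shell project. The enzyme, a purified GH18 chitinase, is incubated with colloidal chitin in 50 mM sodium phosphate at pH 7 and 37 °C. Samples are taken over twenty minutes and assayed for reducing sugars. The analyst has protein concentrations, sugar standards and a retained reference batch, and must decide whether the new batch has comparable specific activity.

Phosphate deserves a separate buffer comparison when the chitin-cleaving enzyme is an LPMO, since it can slow copper reduction and hasten inactivation during peroxide-driven turnover. A GH18 chitinase is a hydrolase with no copper to reduce, so keep the buffer and use the standard assay.

1. Run the new and reference batches together with the same chitin suspension, because substrate preparations differ in accessibility.
2. Include enzyme-only and substrate-only blanks, since either can contribute background signal.
3. Stop each timed sample in the same way and spin out the solids, so that continued hydrolysis and turbidity do not distort the reading.
4. Convert blank-corrected readings to µmol of reducing sugar using N-acetylglucosamine standards, which puts both batches on one scale.
5. Fit the early linear region, diluting the enzyme if necessary, because rates fall as accessible chitin is consumed.
6. Divide µmol per minute by milligrams of enzyme to obtain specific activity. Accept the batch if replicate values agree with the reference within the lab's usual tolerance.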